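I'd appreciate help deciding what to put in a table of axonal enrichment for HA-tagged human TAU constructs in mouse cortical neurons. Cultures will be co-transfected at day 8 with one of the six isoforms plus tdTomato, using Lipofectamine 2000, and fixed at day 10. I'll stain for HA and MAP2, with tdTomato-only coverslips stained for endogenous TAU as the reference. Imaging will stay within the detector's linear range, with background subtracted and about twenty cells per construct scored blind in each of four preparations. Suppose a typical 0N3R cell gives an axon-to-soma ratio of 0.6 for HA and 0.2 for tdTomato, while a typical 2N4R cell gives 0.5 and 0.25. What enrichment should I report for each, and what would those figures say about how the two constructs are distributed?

The raw HA ratio partly reflects geometry, because a thin axon contains much less cytoplasm in the imaged volume than the soma does. Freely diffusing tdTomato measures that effect in the same cell, so divide the HA ratio by the tdTomato ratio. This gives 0.6/0.2 = 3.0 for 0N3R and 0.5/0.25 = 2.0 for 2N4R. A value of one would mean that TAU is distributed like the soluble marker.

Could excess TAU overload sorting and distort these figures? Overall brightness cancels in the ratios, although true saturation would not. It would leave more TAU in the soma and pull enrichment towards one. Both constructs remain well above that, and your endogenous TAU reference will show how closely they approach normal sorting. For expression to create the difference, 2N4R would have to accumulate consistently more, within a saturating range. Nothing here suggests that, given the shared tag, protocol and two-day expression period, and the figures would still describe where these constructs sit.

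Calculate enrichment for each cell, average within each preparation, and give the mean and spread across the four preparations, with endogenous TAU alongside. Those replicates will tell you how firm the isoform difference is.

For these typical cells, report 3.0 for 0N3R and 2.0 for 2N4R. Both constructs are axonally enriched relative to tdTomato, with 0N3R about 1.5 times as enriched as 2N4R under your conditions.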